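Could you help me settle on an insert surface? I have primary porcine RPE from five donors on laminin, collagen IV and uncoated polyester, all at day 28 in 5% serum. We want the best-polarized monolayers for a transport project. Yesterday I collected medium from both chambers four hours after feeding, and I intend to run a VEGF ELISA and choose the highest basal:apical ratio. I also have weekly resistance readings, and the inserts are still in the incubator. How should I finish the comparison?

Use those inserts to measure where bestrophin-1 (BEST1) sits, and let that decide. Over four hours, polarized cells on coatings can give flat or reversed VEGF ratios, so your plan could favor bare polyester undeservedly.

Fix the membranes in 4% paraformaldehyde for 30 minutes, saving a piece for ZO-1 and actin. Pass the rest through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. Embed, cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×.

For each side of the cells, divide summed fluorescence by signal area. Then divide the basolateral value by the apical value. An index above one indicates correct polarity. Rank the surfaces by their mean across your five donors. If the gaps lie within donor variation, choose by resistance, morphology and culture success. Your winner should also have continuous junctions, circumferential actin and few mesenchymal cells.

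Keep VEGF as supporting evidence, preferably collected over 24 hours and corrected for volume. Even that longer collection is not proven to remove coating effects.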